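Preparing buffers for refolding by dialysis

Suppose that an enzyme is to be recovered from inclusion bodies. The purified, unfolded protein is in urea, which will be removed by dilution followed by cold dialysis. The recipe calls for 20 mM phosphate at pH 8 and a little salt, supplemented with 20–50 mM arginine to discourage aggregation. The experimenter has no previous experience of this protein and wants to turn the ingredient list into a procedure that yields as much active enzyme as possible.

Most buffers are made by dissolving everything and adjusting the pH last. Here that habit changes the refolding conditions substantially, because arginine free base carries weak phosphate from pH 8 to about 10–10.5. Arginine hydrochloride produces no such rise.

For Streptomyces griseus chitinase C, experience at the bench shows that the alkalinity contributes to keeping the protein soluble, and that titrating it away removes arginine's protection. With that enzyme, set the phosphate pH, add the free base and leave the solution alone.

Whether other proteins respond this way is not established. Adjust last if the protocol specifies a final pH with arginine present, or if the protein already refolds well that way. Otherwise, compare the two preparations before committing the batch:

1. Set the phosphate to pH 8 and add arginine free base, noting the pH before and after.
2. Divide the buffer and return one half to pH 8.
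3. Refold equal aliquots in each half.
4. Measure turbidity, then total activity at a single assay pH.

If both aliquots fail, lower the protein concentration or try other additives. Otherwise, adopt pH 8 unless the untitrated half yields more activity.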